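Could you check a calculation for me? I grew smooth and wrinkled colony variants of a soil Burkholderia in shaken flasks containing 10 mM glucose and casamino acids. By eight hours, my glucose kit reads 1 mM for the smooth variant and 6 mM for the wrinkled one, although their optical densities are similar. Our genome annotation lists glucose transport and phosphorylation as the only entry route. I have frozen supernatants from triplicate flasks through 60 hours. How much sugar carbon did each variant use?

Measure gluconate before calculating. Burkholderia can oxidize glucose to gluconate that stays in the medium, retaining all six carbons while escaping your kit. This can happen with no annotated glucose dehydrogenase. Depending on the variant, roughly a third to nine-tenths of the glucose may accumulate this way and be used later. That range rests on one species in one medium, so you need your own measurements.

1. Assay glucose and gluconate in every supernatant and in uninoculated medium. Check for 2-ketogluconate too.
2. Add their concentrations in mM to obtain S.
3. Calculate net sugar carbon consumed as 6 × [S(0) − S(t)] mmol/L.
4. Plot each compound and S against growth, using your triplicates to judge differences.

If the smooth culture held 7 mM gluconate and no 2-ketogluconate, it would have consumed 12 mmol/L of carbon, whereas glucose alone suggests 54. The apparent ranking could vanish or reverse, and amino acids could explain much of the growth. Until the assays are done, label your values as glucose disappearance.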